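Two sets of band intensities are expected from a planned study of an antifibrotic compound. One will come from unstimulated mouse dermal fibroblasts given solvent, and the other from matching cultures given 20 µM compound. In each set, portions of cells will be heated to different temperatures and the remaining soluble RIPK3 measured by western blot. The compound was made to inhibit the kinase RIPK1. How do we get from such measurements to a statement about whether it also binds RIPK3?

Each band represents protein that escaped heat-induced aggregation. Dividing by an unheated sample's band gives the soluble fraction, and the temperature at which that fraction reaches one half is the apparent melting temperature, Tm. The signal is then ΔTm = Tm(compound) − Tm(solvent).

To argue from an undetectable ΔTm to no binding, we need the premise that binding yields a detectable ΔTm. That premise is false for RIPK3 in unstimulated mouse dermal fibroblasts. There, 20 µM GSK′872, an inhibitor that binds the purified kinase domain, gives no shift that the blot can detect. A dual inhibitor and a RIPK1-selective one could thus yield the same data.

It follows that we must measure ΔTm where the known binder does respond:

1. Put 10 µg purified mouse RIPK3 kinase domain in 25 µl with the unfolding-sensitive dye SYPRO Orange.
2. Include compound in threefold steps downward from 30 µM, with solvent and 30 µM GSK′872 in control wells.
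3. Ramp from 25 to 80 °C at 1 °C per minute, and calculate ΔTm from the fluorescence transitions.
4. Confirm with an ADP-Glo activity assay, incubating 10 nM enzyme with 10 µM ATP for four hours. Percent inhibition is 100 × (solvent signal − compound signal) / (solvent signal − signal with 1 µM GSK′872).

If GSK′872 shifts and inhibits while the compound does neither, the compound probably spares the domain. The result applies to protein outside cells.

A student might ask, "But why doesn't it move in the cells, and wouldn't the reason change what we do?"

The reason is unsettled. Binding might add very little stability to cellular RIPK3, or the blot might be too coarse to resolve a real change. Under either explanation this measurement misses a true binder, so the advice is the same. Order the purified domain and base the answer on it.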